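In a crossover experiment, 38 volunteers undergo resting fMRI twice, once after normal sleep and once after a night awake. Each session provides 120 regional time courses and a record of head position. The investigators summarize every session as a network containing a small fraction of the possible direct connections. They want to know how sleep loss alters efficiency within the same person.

Begin with a simple model of region i: xᵢ = sᵢ + cᵢm + noise. Here sᵢ is neural signal and m is a widespread movement artifact. Tired people may move differently, so m need not cancel between visits.

First regress out drift, white matter, cerebrospinal fluid and 24 motion terms, comprising six realignment parameters, their preceding values and all twelve squared. Some artifact remains. Being widespread, it appears in the global average g.

For demeaned series, removing g gives

bᵢ = cov(xᵢ, g)/var(g), and eᵢ = xᵢ − bᵢg.

With an invertible covariance and no penalty, partial correlations among these residuals equal those obtained by including g as another variable. Graphical lasso, however, chooses the precision matrix Θ to maximize

log det Θ − tr(SΘ) − λΣᵢ≠ⱼ|Θᵢⱼ|,

where S is the sample covariance. Edges to g are now penalized too, so the equivalence is no longer guaranteed. This may explain, without proving, why an added global node leaves motion associations unchanged while prior regression reduces them. Nor is the estimator enough by itself: its motion sensitivity is prominent at about 5–25% density and fades only as graphs get denser.

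Hence the input to graphical lasso should be eᵢ. Also process the series without global regression, since removing g can distort the contrast between conditions. Tune λ per session to matched densities covering roughly 2–50%.

At each density, correlate efficiency with mean framewise displacement in both versions. Test their difference with a paired bootstrap that resamples volunteers and keeps their visits together. This check matters because the empirical support is slim.

Lastly, fit efficiency ~ condition + mean displacement + mean connectivity, with a random intercept per volunteer. Mean connectivity is the session's average pairwise correlation. Movement may track real drowsiness, so the adjustment can remove neural effects too.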